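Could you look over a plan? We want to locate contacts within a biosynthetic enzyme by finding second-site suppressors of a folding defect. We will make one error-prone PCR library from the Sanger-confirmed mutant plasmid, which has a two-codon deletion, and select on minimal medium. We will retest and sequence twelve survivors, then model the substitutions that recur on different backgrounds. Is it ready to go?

Most people would ask about simple revertants, but polymerase errors are very unlikely to restore two missing codons. My concern is that all your confirmation comes from one batch of material. Observations linked at their source can match without supporting each other at all. An antibody that binds a leftover native fragment on a fluorescent reporter will always seem to confirm the reporter, even where it is wrongly expressed.

Your survivors are linked by ancestry. A minor template variant, missed by Sanger sequencing, can fill most of the library before selection, probably through an amplification or cloning bottleneck. Its descendants gain different additional mutations, so you could model a contact around a neutral substitution.

Before running this, arrange to keep some unselected library, since the template sequence won't tell you what was common. Plate it on rich medium selecting only for the plasmid, and sequence four random colonies. Mark substitutions shared with survivors as probable background. Before modelling, test those and the other candidates individually in a clonally purified, verified deletion parent.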